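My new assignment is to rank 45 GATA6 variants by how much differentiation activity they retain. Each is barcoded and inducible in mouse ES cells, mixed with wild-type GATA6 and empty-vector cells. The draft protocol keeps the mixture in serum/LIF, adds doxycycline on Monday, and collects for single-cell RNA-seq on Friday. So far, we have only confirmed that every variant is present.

What catches my eye is that active and inactive variants share a dish for four days, in medium that favors undifferentiated cells. A potent variant should shift expression by Tuesday. From then on, I expect its cells to divide less and die more while those carrying inactive variants keep expanding. By Friday, I could have excellent coverage of broken proteins and hardly any wild-type reference. A daily shortfall of one doubling would cost over 90% of its relative abundance.

I am moving collection to Tuesday, about 24 hours after induction. If funds allow, Thursday can catch sluggish variants, but it cannot overturn Tuesday's positives.

I will exclude GATA6 itself, build about 50 principal components, and express distances from the empty-vector centroid as z-scores based on control distances. Each variant gets a cell count and a Mann–Whitney test at adjusted P < 0.01.

The schedule is not established for variant panels. I will first follow wild type and an inactive variant separately, checking markers, growth, and death at 12, 24, 48, and 72 hours.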